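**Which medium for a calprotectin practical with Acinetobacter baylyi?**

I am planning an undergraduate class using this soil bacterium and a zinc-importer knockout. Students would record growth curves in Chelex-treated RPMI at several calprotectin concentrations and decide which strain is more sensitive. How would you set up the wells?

Each curve reflects the medium's own metal supply as well as what calprotectin takes away. In A. baumannii ATCC 17978, Chelex-treated RPMI short of both manganese and zinc leaves even wildtype growing badly and masks ΔznuB's extra sensitivity. Adding manganese uncovers it.

That is unproven for your species, and outcomes differ from lab to lab. Pilot it with neither metal, each alone at 25 µM, and both, looking for a gap that appears with manganese and disappears with zinc. Make 25 µM manganese without added zinc your starting recipe.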